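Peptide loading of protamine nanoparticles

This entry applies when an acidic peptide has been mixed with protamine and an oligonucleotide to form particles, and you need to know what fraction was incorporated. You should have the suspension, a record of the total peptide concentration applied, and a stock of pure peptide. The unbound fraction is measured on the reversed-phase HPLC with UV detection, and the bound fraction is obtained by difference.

Standards and supernatants must all receive the same protamine spike. Without protamine, part of the peptide can be held in the system and released into the next run. Plain standards can therefore give too shallow a curve and too low a loading. Raising the acetonitrile is not a dependable remedy.

1. **Pellet the particles first.** Begin with two 2-hour spins at about 21,000 g and 4 °C, moving the supernatant to a new tube in between. Spiking earlier could change binding.
2. **Prepare at least four standard concentrations in water.** Make each independently in duplicate to expose preparation errors.
3. **Pipette 10 µL of 1.5 mg/mL protamine into 190 µL of each standard and supernatant.** This adds 75 µg/mL. Skip none, because leftover protamine varies and may be insufficient.
4. **Inspect for turbidity.** A cloudy mixture is unusable because peptide may have precipitated. Try acidifying standards and separated supernatants before the spike, and validate again.
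5. **Chromatograph on C18.** Use 0.075% TFA, approximately 3.5–66.5% acetonitrile over 15 minutes, and 215 nm. Place standards at both ends to reveal drift. Protamine must resolve from the peptide, or the spike cannot be used.
6. **Test for carry-over.** Inject the highest standard with and without protamine, each followed by a protamine-only blank. Require negligible peptide after the spiked standard, since residue would inflate later dilute samples.
7. **Establish that the spike is sufficient.** Peptide area must be level between the spike concentration and the highest expected total protamine. A rising area or continuing carry-over calls for trying a larger spike.
8. **Measure recovery of peptide added to a real supernatant.** This shows whether samples respond like standards.
9. **Report loading (%) as 100 × (1 − supernatant concentration / total applied concentration).** Assign standards their pre-spike concentrations so the dilution cancels.

The evidence is qualitative, covering one peptide and one system, so complete steps 6–8 for each new combination.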